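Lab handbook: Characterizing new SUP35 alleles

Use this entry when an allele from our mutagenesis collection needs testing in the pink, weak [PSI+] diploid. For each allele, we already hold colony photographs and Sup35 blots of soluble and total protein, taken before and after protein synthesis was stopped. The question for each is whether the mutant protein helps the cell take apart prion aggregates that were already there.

Score each allele against the wild-type change in soluble Sup35. Aggregates keep capturing monomer after translation stops, so the soluble pool normally falls in a weak variant. Extra release may only cancel that fall, and demanding a rise would miss it.

1. Prepare wild-type/wild-type and wild-type/mutant diploids with the same variant and matched total Sup35. Both variant and expression affect the balance of capture and release.
2. Pilot the wild type to find when its decline is clear, starting at about 100 minutes. Repeat this for each variant, since readily fragmented ones may not decline.
3. Sample at least five log-phase cultures per strain, so that each has its own starting value.
4. Split each between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride, which inhibits Hsp104. Sample again at the chosen time.
5. Measure soluble Sup35 by gel entry after incubation in 2% SDS at 53°C, and total Sup35 after boiling. If you centrifuge instead, confirm that the supernatant signal is monomeric, because shrinking polymers can stay there.
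6. Calculate R = soluble after / soluble before for each culture.
7. Call enhanced resolubilization only if two differences are statistically supported: mutant R exceeds wild-type R in cycloheximide alone, and guanidine lowers mutant R, restoring the decline. **Mutant R need not exceed 1.** The restored decline shows that the protein can still be captured, arguing against simple failure to incorporate. Wild type with guanidine gauges the inhibitor's general effect.
8. Check the treatments on semi-denaturing agarose gels. Polymers should shrink with cycloheximide and be larger with guanidine included.
9. Before accepting a negative, raise the mutant-to-wild-type ratio, because sensitivity depends on dose. Do not require curing, since a positive strain can keep its color and even gain heritable aggregates.

Report release as inferred. The assay establishes neither its rate nor net clearance, and its support comes from one mutant across several variants and a kinetic model.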